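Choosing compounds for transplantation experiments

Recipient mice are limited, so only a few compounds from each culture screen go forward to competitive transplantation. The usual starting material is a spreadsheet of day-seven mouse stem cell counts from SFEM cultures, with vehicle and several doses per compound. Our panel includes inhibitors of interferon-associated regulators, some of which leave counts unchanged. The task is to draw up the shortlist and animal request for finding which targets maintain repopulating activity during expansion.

1. Keep the apparently inactive interferon-related compounds under consideration. Albumin-containing SFEM drives differentiation and inflammatory cytokine production and can conceal these dependencies even at high doses. Ranking on the spreadsheet alone could discard real targets.

2. Retest them in SFEM and polyvinyl alcohol (PVA) medium, giving every donor vehicle and drug wells in both. This step matters most, because PVA keeps background inflammation low. Use F-12, 0.1% PVA, insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO. Start with 100,000 Lin−cKit+ cells/ml on fibronectin at 5% oxygen. Renew two-thirds of the medium, including drug, every two to three days.

3. Find the lowest effective dose in PVA and try a second inhibitor, to guard against off-target effects. Include APEX1 nuclease inhibition to show that both cultures can register harm.

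4. Assay lineage-positive cells and supernatant CCL5, IL-1β and IFN-β, because the comparison assumes different environments.

5. Record absolute Lin−Sca-1+cKit+CD150+CD48− numbers on days 3 and 7. Percentages can climb while cells are lost.

6. Compute R = drug count / vehicle count per donor and medium, then test log(R in PVA) − log(R in SFEM) against zero. Negative values identify effects the screen understated.

7. Probe compensation with 160 ng/ml IFN-γ in drug and vehicle PVA wells, each normalized to its own cytokine-free control. Look for a drug-specific benefit, which may be partial. Gate on EPCR+CD34− too, since interferon raises Sca-1.

8. Measure interferon-response genes in both media. If they fall only in PVA, check free drug or target engagement. Evidence for compensation is limited, and albumin binding could give the same pattern.

9. Shortlist compounds with confirmed effects, including those seen only in PVA, and base the animal request on that list. Grow grafts in the medium that revealed the effect. Transplantation then tests function after that culture, without establishing what dormant stem cells need in vivo.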